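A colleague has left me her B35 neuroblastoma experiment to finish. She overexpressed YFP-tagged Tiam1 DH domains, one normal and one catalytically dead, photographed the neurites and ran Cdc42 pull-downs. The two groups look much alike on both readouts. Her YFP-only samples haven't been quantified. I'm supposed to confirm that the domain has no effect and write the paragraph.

Two matching groups could both have changed. Before writing anything, I need an inventory of what the dead domain binds. Taking away a substrate or activator would lower signaling, but taking away an inhibitor would raise it. Active non-muscle myosin II is just such an inhibitor, and it binds Dbl-family exchange factors (GEFs) at the DH domain. Both fragments might be knocking endogenous GEFs off it.

So those YFP samples are the deciding ones. For each fragment I want (pull-down / total) divided by (YFP pull-down / YFP total), with fragment expression matched. Two values near one would support her reading. Two similarly elevated values would suggest activation that needs no fragment catalysis. I'll rescore neurites against YFP too, and add Rac1, as cell types differ in which GTPase responds.

I must also check her feeding and lysis times, and keep mine uniform. Nerve growth factor can temporarily break up myosin–GEF complexes within about ten minutes.

If activity is up, I'll pull down endogenous Tiam1 and βPIX with antibodies against regions outside DH. Less myosin IIB per recovered GEF would fit displacement. Blebbistatin offers a separate way to trigger release, and I'll begin with 50 µM for 30–60 minutes alongside vehicle.

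Which event comes first, though? Cdc42 activation can itself undo the binding, seemingly through PAK1 and phosphorylation of myosin heavy chain. Direct competition should persist under dominant negative PAK1, and removing endogenous GEFs should dampen activation. I may have to deplete several together.

I can't assume the answer. The case for a Cdc42 rise is slim, rests on βPIX rather than Tiam1, and isn't consistent across labs. B35 myosin might hold little GEF, or another mechanism might operate. My paragraph will report what I measure and cover isolated domains only, since full-length dead GEFs have other domains that can make them dominant negative.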